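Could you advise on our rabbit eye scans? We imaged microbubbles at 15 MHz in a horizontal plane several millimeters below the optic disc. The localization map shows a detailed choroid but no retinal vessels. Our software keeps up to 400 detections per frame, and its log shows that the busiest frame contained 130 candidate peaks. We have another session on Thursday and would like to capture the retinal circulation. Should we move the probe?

These maps accumulate bubble positions retained from each frame. When candidates outnumber the software's allowance, bright choroidal echoes and clutter can displace dim retinal bubbles, and reprocessing without that limit comes first. Your busiest frame held only 130 candidates against an allowance of 400, so the limit discarded nothing and removing it would give the same map.

Go ahead and move the probe. Rabbit retinal vessels occupy a horizontal band, which your plane probably missed. Find the optic disc, align with the band extending from it, and acquire again with your usual processing.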